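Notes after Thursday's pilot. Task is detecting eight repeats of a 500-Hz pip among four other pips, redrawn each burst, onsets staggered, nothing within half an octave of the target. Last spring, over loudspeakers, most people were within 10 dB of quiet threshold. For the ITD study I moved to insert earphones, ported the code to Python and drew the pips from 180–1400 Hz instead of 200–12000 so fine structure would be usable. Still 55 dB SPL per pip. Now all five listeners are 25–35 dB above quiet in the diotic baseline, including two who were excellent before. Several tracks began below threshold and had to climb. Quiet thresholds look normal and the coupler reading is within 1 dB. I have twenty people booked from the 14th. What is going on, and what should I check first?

My best bet is that narrowing the range greatly increased informational masking. Confining a few random pips to about three octaves around the target can raise thresholds by roughly 20 dB, even in excellent listeners. Excluding the protected band, your pips now share about two octaves instead of five. That adds only about 4 dB of nearby energy, but the repetition probably stands out much less among close neighbours. Normal quiet thresholds and coupler readings make the inserts an unlikely cause.

I would check in this order:

1. Compare the two ranges. Run your two previously excellent listeners on both, interleaved, using the Python code and inserts, with three tracks each. If 200–12000 Hz restores their performance, you have your answer.

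2. Raise the starting level for that comparison. Tracks that start below threshold give people no chance to learn the target, which can inflate thresholds. Start around 65 dB SPL, with a few easy practice trials and a target-alone reminder, and check that the staircase ceiling leaves room.

3. If both ranges are bad, inspect the port. Compare old and new spectrograms for redrawing on every burst, staggered onsets, ramps and an empty band from 354 to 707 Hz. Check whether both versions draw on a log or linear scale, since a linear draw last spring would have put most pips far above the target.

4. If the waveforms match, try the old loudspeaker setup. Any spatial separation between target and maskers would have given a release that diotic listening removes.

If the range is responsible and tracks are stable, I would keep it. Your old baseline, within 10 dB of quiet, left little room for release, so 25–35 dB of masking may suit this study better. Measure release against the diotic baseline for the same range, since last spring's values won't be comparable.

If you need the old task, restore the range and put the ITD on the 500-Hz target, whose fine structure remains usable. If you need less masking but the maskers must carry fine-structure ITDs too, try two pips per burst. That roughly restores the old density, though not necessarily the old thresholds. Failing that, widen the protected band or lower the pips by 10 dB.

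Before the 14th, also pilot a large ITD, around 600 microseconds, because strong masking doesn't guarantee release.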